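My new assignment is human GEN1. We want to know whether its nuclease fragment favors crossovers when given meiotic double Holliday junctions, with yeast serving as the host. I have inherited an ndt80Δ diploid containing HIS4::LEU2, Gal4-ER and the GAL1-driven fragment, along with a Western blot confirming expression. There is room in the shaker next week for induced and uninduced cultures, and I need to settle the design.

First I must arrange to shut off new double-strand breaks after junctions have formed and before GEN1 appears. The arrest leaves breakage running, so fresh intermediates keep feeding the noncrossover band. If GEN1 cuts them, as seems likely, the uninduced culture overstates my background. I could end up calling a human enzyme crossover-specific purely through subtraction.

That means strain construction comes before next week's run. I need REC104-FRB in the anchor-away background. I will leave Sgs1 alone, because I want the junctions to form normally.

On the day, I will follow Zip1 and add rapamycin to 1 µg/mL at 80–85% full synapsis. About an hour later, with the interval confirmed in a pilot, I will take my baseline and add β-estradiol to 4 µM. A portion kept on rapamycin alone must hold steady for junctions and both products, or I will check depletion and wait longer.

At twelve hours I will divide crossovers gained over baseline by noncrossovers gained over baseline. A value near one means little bias, at least at this hotspot.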